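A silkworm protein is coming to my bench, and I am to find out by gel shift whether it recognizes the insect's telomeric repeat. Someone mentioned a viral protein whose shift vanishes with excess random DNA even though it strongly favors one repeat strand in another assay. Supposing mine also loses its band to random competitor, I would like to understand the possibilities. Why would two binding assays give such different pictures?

I should measure affinities for both strands, the duplex and scrambled DNA before saying anything about specificity. The example is herpesvirus 6 U94, studied in vitro as a fusion protein, so for silkworm it is a prompt to check.

The cause is unknown. Enough weak competitor can displace a tighter probe, so a large excess, together with a probe made from the less favored strand, may conceal selectivity. Alternatively, a long incubation in low salt may permit real nonspecific binding. The gel and surface plasmon resonance (SPR) also differ in other buffer ingredients and in whether DNA is tethered. Even U94's roughly 100-fold preference for the C-rich strand could owe something to folding of the G-rich strand.

I can proceed without settling that. I will order both strands and the duplex, scrambled counterparts of equal length and base composition, and constant-length DNAs with different repeat counts. SPR is a usable readout, although not demonstrably superior to careful gel titration. I will attach about 60 response units of each biotinylated DNA and work in 0.1 M NaCl. After a blank, protein goes on in twofold steps from 50 to 800 nM, associating for three minutes and dissociating for ten. I will move that range to straddle each dissociation constant, Kd, and include the free tag and any available binding-site mutant.

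Plateaus get fitted to R = Rmax × P/(Kd + P), where P is protein concentration. Otherwise I need longer injections or kinetic fits.

Should the assays conflict, I will label each strand separately, keep protein below saturation, and titrate identical and scrambled competitors from 1- to 100-fold, with and without 0.1 M NaCl. Far poorer scrambled competition indicates preference, conditional if salt is required. Equal competition everywhere suggests nonspecific binding in those buffers.

My report will rest on apparent Kd ratios, with a lower limit on Kd wherever binding is undetectable.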